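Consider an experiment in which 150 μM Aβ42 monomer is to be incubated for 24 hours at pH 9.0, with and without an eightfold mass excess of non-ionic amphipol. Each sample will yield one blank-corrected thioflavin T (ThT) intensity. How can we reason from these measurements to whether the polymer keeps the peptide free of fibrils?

ThT intensity depends on both the amount of fibril and the fluorescence obtained per unit of it. Write F = kM, where M is fibril mass and k is that yield. A small F can therefore come from a small k, a small M, or both.

This amphipol mixture does give weak fluorescence alongside abundant fibrils, although which factor falls is unsettled. Detecting fibrils thus requires an observation independent of k, and claiming partial inhibition requires measuring M without dye. When F is low, negatively stain both samples and inspect several electron microscope fields before declaring fibrils absent.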